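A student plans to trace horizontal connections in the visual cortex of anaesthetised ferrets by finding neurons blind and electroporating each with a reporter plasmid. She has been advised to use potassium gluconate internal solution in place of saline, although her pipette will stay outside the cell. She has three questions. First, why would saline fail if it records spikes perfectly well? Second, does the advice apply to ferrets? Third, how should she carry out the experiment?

**1. Why would saline fail?** In blind plasmid electroporation in anaesthetised mice, saline and ACSF detect neurons but fail to label them, whereas internal solution gives labelled cells. Recording a spike shows only that the tip is near a neuron. The reason for the failure is unsettled. The pulses briefly make the membrane permeable, and saline differs sharply from potassium-rich cytoplasm, so one possibility is that mouse neurons tolerate disturbed ion gradients poorly. Conductivity, buffering or nucleotides could matter instead. Using the whole recipe covers all of these.

**2. Does this apply to ferrets?** The failure is known in mice, while extracellular solutions work in tadpoles. She should treat saline as unproven in ferrets and start with internal solution. Should she later want to test saline, she can alternate the two fillings at mapped sites, with identical plasmid and pulses, and compare the numbers of labelled cells.

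**3. What should she do?** The filling matters most. She mixes 125 mM potassium gluconate, 10 mM NaCl, 20 mM HEPES, 3 mM Mg-ATP and 0.4 mM Na-GTP, at pH 7.3 and 290 mOsm. She adds 0.1–0.2 µg/µl plasmid and 250 µg/ml Alexa-594, and filters at 0.2 µm.

Borrowing starting values from mice, she enters with a 3–6 MΩ pipette at about 150 mbar and searches at about 15 mbar and 2 µm/s. At an 8–10% resistance rise, she stops, releases the pressure without suction and records for 1–2 minutes. She confirms silent contacts with 2 or 5 ms current pulses, raised from 10 to 200 nA until spikes appear.

She then applies negative 0.5–2 ms pulses at 50 Hz for 0.3–2 s, with the voltage set for about 1–1.5 µA. Sites should lie about 200 µm apart, with perfusion after 4–7 days. If labelling fails, the things to check are the plasmid, tip clogging and delivered current.

She should begin her ferret series with the complete internal solution in every pipette.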